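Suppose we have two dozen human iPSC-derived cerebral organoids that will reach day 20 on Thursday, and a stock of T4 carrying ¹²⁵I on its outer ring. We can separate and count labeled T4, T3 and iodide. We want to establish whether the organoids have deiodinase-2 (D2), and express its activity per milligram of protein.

For labeled T3 to appear in medium, T4 must enter a cell and be converted, and the product must survive and leave. A zero cannot identify which step is limiting. Indeed, young organoids release no detectable labeled T3 although their sonicates make it. Breaking the cells removes the need for entry and exit.

Therefore, sonicate washed organoids on ice. Incubate P mg protein for t hours at 37°C with freshly purified tracer, 0.5 µM T4, 10 nM unlabeled T3 and, initially, 20 mM dithiothreitol.

Let S be total pmol T4, and f the fraction of counts in T3 after subtracting a tissue-free blank. D2 removes either of two equivalent outer-ring iodines, so only half the converted tracer yields labeled T3. The product is thus 2fS, giving:

Activity = 2fS ÷ (P × t).

This last step assumes steady formation and negligible product loss. Confirm linearity, T4 consumption below 20%, and roughly equal labeled T3 and iodide.

Because we have altered the enzyme's surroundings and its access to substrate, we report this value as D2 capacity.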